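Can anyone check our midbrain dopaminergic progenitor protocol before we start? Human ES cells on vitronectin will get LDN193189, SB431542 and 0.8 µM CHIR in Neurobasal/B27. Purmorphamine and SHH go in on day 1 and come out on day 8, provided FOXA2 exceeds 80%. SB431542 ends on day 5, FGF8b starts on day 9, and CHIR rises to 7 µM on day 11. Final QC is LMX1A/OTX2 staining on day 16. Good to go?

Both of your decision points use things that switch on before the cells have their final identity. Readouts like that stay reassuring if development then falls short, so their errors run towards optimism. Biochemists see this with cullin complexes, which label proteins for disposal: a variant can assemble and become activated normally while degradation of its target is impaired.

For you, FOXA2, LMX1A and OTX2 are the assembly checks, and EN1 is the unmeasured result. A batch could clear both hurdles and contain far fewer properly specified progenitors than you report.

I'd change the day-8 rule, because 80% FOXA2 doesn't mean that the cells are done with Hedgehog. Leaving purmorphamine in can raise the EN1-positive fraction considerably without altering those three percentages. Why is unknown, and the support comes from limited work.

Make 2 µM purmorphamine plus 100 ng/mL SHH on days 1–16 your default, and add EN1 to the QC. For your first three differentiations, include sister wells whose only difference is purmorphamine removal on day 8. Harvest together, and keep the schedule that repeatedly yields more EN1/LMX1A double-positive cells per total nuclei while maintaining FOXA2 and OTX2.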